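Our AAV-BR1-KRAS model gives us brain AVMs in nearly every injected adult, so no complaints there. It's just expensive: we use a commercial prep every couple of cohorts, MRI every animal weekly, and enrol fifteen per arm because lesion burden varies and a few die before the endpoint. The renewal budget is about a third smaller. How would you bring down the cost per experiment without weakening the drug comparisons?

I'd cut the weekly MRI first, since it is probably your largest cost and the intermediate scans add relatively little to an endpoint comparison.

1. Scan at baseline and endpoint only. In a six-week study, that takes seven scans down to two. Keep a midpoint scan if timing matters or deaths would leave many animals without follow-up.
2. Randomise after the baseline scan, stratifying by burden, and analyse final burden with baseline as a covariate. A correlation of 0.7 between the two roughly halves the residual variance, which could justify ten or eleven per arm if you don't already adjust.
3. Test two or three drugs against one concurrent vehicle group. Three drugs then need four arms instead of six, although the shared control should be somewhat larger.
4. Order one large vector lot, with a quote from an academic core, and freeze single-use aliquots at −80°C. Check its potency in a few mice before committing a cohort.

Before changing anything, reanalyse your completed cohorts using only the first and last scans, and simulate smaller groups, including the deaths. If power drops, keep fifteen per arm and take the savings from imaging and shared controls. If deaths cluster late, ending a week earlier may also save housing and preserve endpoint data.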